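A reporter in a living cell is also a treatment, and it can move the value that it was put there to read.

Fluorescent actin markers illustrate this in fly pupae. One slows migrating fat cells, probably by stabilizing their internal skeleton. Another alters their speed for unknown reasons while the images look normal. A third has no detectable effect, so the choice of marker matters.

Dose matters too. Glowing probes that attach to an engineered RNA can raise its abundance at higher loadings in some cells, probably by prolonging its life. A second counting method will agree with the first, because the additional molecules are really there.

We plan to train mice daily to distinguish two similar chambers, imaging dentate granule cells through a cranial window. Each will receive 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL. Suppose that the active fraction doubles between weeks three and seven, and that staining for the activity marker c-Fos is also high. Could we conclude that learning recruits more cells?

We could not. GCaMP6s is our resident reporter, and it increases granule cell excitability, which could imitate recruitment. The staining, like the second RNA count, would examine an already altered population.

Expressed this strongly, GCaMP6s and jGCaMP8s can give mice generalized seizures, most often in weeks six to eight. Equivalent GCaMP6f almost never does, although it is not proven harmless. Put that risk ahead of sensitivity.

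1. Use GCaMP6f by default.
2. Select the lowest usable dose in a full-length pilot with windows fitted.
3. Record EEG, EMG and video for 24–48 hours weekly in pilot mice and GFP controls.
4. Compare trained and untrained mice at equal times after injection, analysing any with seizures separately.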